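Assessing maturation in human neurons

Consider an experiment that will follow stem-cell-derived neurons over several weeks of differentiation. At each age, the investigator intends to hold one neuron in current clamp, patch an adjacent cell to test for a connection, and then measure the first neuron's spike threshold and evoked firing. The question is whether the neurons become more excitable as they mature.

The placement of the second electrode should be regarded as a possible stimulus. In dense rat cortical cultures, pipette outflow and indentation open mechanosensitive channels, producing a calcium plateau that spreads mainly through gap junctions. Roughly one neighbor in three responds and becomes temporarily more excitable. Whether human cultures behave alike is unsettled, so the design should allow for it. If such a response varied with culture age, immediate measurements would distort the apparent course of maturation.

The customary test of a settled recording, stable input resistance, is insufficient. Affected rat neurons show a lower threshold without a clear change in resistance. Their threshold and evoked firing do, however, return to about baseline with time, and a pause costs little beside weeks of differentiation.

The investigator should therefore approach and indent the second cell, release pressure, seal with weak suction and record the time. Cells with injured membranes or premature break-in are excluded. At every age, measurement of the first neuron begins 10 minutes after the most recent nearby seal.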